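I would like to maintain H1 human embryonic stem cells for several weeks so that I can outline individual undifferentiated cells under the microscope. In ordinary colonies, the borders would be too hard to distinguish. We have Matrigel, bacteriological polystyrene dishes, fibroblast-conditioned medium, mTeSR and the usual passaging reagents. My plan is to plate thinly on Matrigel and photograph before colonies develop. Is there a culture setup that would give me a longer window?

Best answer: Use the bacteriological dishes, uncoated. Dissociate the cells and seed about 10,000 per cm² in fibroblast-conditioned medium with 10 µM Y-27632, the ROCK inhibitor. Include it at every feed. Although these dishes are usually considered nonadhesive, H1 cells attach under these conditions and self-renew mostly as separate cells, keeping Oct3/4 and Nanog.

The inhibitor does more than support survival. Colony junctions depend on Rho, ROCK and myosin II, and loosening them probably helps the cells stay apart. Nobody knows why they stick to the plastic.

Your Matrigel plan is limited because colonies persist on that surface at this dose. Keep to conditioned medium too, since practical experience is that cells in mTeSR will not attach to bare plastic even with inhibitor.

Expect slightly slower growth than on Matrigel. The culture can continue for months, but monitor karyotype because its chromosomal stability has not been established. Small clusters appear as the dish fills, so split with trypsin-EDTA every 3–4 days and return to the starting density.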